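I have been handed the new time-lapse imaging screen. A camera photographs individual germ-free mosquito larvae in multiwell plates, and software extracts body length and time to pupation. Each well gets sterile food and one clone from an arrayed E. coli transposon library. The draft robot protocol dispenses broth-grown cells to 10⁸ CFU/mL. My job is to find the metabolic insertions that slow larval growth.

That inoculum probably feeds the larvae, and no camera can detect a defect that has already been fully compensated. I will start every clone near 10³ CFU/mL, using washed cells, so bacterial biomass comes from the larval food. The best dose is unsettled, so I must first check that wild type multiplies and reliably supports development there. To distinguish poor growers from poor providers, I will plate water and washed larvae over time. Duplicate plates at 10⁸ will test rescue, but normal growth on those alone will never clear a gene.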